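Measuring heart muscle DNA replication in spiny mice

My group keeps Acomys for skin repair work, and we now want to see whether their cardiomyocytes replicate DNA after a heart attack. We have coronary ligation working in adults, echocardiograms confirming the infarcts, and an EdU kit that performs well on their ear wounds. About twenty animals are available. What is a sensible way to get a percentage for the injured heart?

Most people would inject everyone during the first week, when the wound is busiest. But EdU captures only replication shortly after dosing, and myocytes can lag well behind interstitial cells. In permanently ligated adult male FVB/NJ mice, they peak near days 12–15, and early labeling gives a tenth as much or less. That estimate is thinly supported, and Acomys may differ.

Divide your animals among staggered four-day windows, such as days 2–5, 6–9, 10–13, 14–17, and 18–21, reserving some shams. Keep the daily dose constant and always harvest two days after the last injection.

Take five levels, 500 µm apart, from the ligature. Identify myocyte nuclei with a Tnnt2 intronic probe validated for Acomys, then develop EdU. Score 100 × double-positive / probe-positive nuclei per animal, separating border from infarct. Labeled interstitial cells verify delivery.

Plan on thousands of nuclei, since ordinary mice reach only about 0.5% and 2% in those zones, and 20% counting error requires 25 positives. Use the strongest window for later cohorts, remembering that incorporation doesn't prove division.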